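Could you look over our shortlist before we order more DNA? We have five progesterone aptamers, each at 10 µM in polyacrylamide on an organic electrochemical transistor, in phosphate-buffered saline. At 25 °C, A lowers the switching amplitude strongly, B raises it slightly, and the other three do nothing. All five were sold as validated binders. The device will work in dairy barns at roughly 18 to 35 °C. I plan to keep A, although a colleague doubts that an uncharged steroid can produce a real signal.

Keep all five until you have compared them at several controlled temperatures. Your transistor reports a change in shape, and temperature appears to set how much reshaping occurs on binding. An aptamer already in its binding shape at 25 °C could bind silently, yet respond well when warmer or cooler. Equally, A could fade or reverse in the barn.

Your colleague's doubt probably rests on Donnan potential estimates, which are not enough to dismiss the design. Refolding can change the DNA layer's capacitance, C ≈ εA/t, through its permittivity, area or thickness. That evidently lets neutral ligands signal even in dilute gels at physiological salt.

Here is the plan.

1. Cast at least three gels per aptamer and include nonspecific DNA controls, matching loading and buffer.
2. Control the temperature of the gel itself at 18, 21, 25, 30, 35 and 37 °C. If devices are scarce, start with 18, 21, 25 and 35 °C.
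3. At every setting, repeat progesterone-free readings until stable, then titrate upward with 15 minutes per addition.
4. Toggle the gate, measure the amplitude ΔV, and subtract the blank from that same temperature: R = ΔV − ΔV₀. Never take absolute values.
5. For responses well above the controls, fit R = Rmax·c/(KD + c) against free progesterone c. Treat KD as apparent, since immobilization may weaken your candidates unequally.
6. Tabulate polarity by aptamer and temperature, filling in around nulls and reversals. Select one that stays strong with a single sign from 18 to 35 °C. Failing that, thermostat the device away from the null.

Confirm that transfer curve shifts match the amplitudes and that non-faradaic impedance shows the capacitance change reversing with the signal. Use calorimetry at nulls to separate silent binding from lost binding. A near-zero ΔCp = dΔH/dT suggests little refolding, and circular dichroism with and without progesterone offers a second check.

This advice rests on two cortisol aptamers in one device type, with thickness inferred, so let your own table decide.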